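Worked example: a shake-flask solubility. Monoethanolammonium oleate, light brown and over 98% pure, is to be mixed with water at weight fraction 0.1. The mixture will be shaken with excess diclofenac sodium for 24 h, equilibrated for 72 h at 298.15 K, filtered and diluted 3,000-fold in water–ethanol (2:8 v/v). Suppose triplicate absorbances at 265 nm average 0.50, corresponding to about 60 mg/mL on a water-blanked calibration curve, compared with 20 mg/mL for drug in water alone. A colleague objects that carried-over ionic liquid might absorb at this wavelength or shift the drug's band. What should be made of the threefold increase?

The straightforward reading is that the ionic liquid triples the solubility, which is plausible for a micelle-forming oleate. At the same dilution, 20 mg/mL would give an absorbance of about 0.17, so interference would have to supply the remaining 0.33 to explain the increase.

The solvent contains roughly 100 mg/mL of ionic liquid. Dilution reduces this to about 33 μg/mL, or 0.1 mM, alongside 20 μg/mL of drug. In a 1 cm cell, it would need a molar absorptivity above 3,000 L/(mol·cm). Neither monoethanolammonium nor oleate, with its carboxylate and isolated double bond, comes close at 265 nm. The brown colour suggests absorbing impurities, but at under 2% these amount to less than 0.7 μg/mL. If they absorbed as strongly as diclofenac by mass, they would add under 0.02, equivalent to about 2 mg/mL. Even several times that would leave most of the increase intact.

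A band shift would require a substantial change in the drug's surroundings. In the cuvette, however, the solvent is 80% ethanol, the micelles have dispersed, and the ionic liquid is only a few thousandths of a percent of the solution. The drug has essentially the same environment whichever sample it came from.

The objection is therefore too small to alter the conclusion. Solubility rises about threefold, from 20 to roughly 60 mg/mL at 298.15 K.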